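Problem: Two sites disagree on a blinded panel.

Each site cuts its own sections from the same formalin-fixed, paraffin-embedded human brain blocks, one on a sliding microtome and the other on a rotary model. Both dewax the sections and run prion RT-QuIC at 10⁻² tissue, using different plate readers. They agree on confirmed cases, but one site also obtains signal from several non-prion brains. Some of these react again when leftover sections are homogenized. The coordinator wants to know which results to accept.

Likely cause: Heavily loaded dewaxed brain can give sporadic false signals, while recurring signals raise suspicion of microtome carry-over. Leftover sections share the original contamination, so their agreement confirms nothing. Whether carry-over generally explains differences between laboratories remains unknown.

Remedy: Return to the disputed blocks. On either microtome, use an unused blade to remove the face and another unused blade to sample, then retest. Make this standard for every block.

Only afterward should each site compare dozens of matched negatives with strong and weak positives across 10⁻² to 10⁻⁸. Select one reporting dilution for best separation, with 10⁻⁴ tissue (10% homogenate diluted a thousandfold) as the first candidate.

Calculate each reader's cutoff separately at fixed settings. Take each negative's average well maximum, then use the mean of those values plus five standard deviations. Require a sample average above the cutoff and two or more rising wells out of four. Extend single-well results to eight wells, judged together.

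Verify with a new panel, and refer reactivity limited to concentrated homogenate for immunohistochemistry.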